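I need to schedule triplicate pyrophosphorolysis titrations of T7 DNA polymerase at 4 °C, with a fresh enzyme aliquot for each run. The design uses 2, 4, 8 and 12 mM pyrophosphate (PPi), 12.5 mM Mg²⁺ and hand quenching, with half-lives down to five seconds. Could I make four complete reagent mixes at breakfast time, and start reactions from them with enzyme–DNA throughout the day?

Enzyme decay over a long session is covered by the fresh aliquots.

The shared mixes are the difficulty, because some would hold more than can remain dissolved. Such solutions have a working life that begins at mixing, and replicates taken after it ends can agree while all being wrong.

Above roughly 5 mM PPi with magnesium, that life is about 30 seconds. My 8 and 12 mM points would read low in every replicate, faking early saturation.

So I'll prepare PPi and magnesium stocks separately. Each tube gets enzyme–DNA and PPi, then its own start with Mg²⁺ and 20 µM matching unlabelled dNTP. I'll book a turbidity test first, and run the high concentrations one at a time, quenching by 20 seconds to capture about 90% of the reaction. The replicate rates will go straight into a hyperbolic fit, without scaling for metal occupancy. They shouldn't track it here, probably because nucleotide release limits turnover.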